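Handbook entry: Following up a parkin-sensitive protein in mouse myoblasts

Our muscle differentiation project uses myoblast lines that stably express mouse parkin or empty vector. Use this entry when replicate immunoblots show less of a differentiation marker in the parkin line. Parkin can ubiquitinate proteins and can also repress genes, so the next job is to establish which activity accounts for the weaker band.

1. Add an N-terminal nuclear export signal (NES) to wild-type parkin, leaving its catalytic cysteine intact. This moves a working ligase away from DNA. Mutating the cysteine can disable repression along with catalysis, so a marker controlled entirely through transcription could recover and be mistaken for a substrate. No replacement residue should be presumed safe.

2. Prepare empty vector (EV), wild-type (WT) and NES lines together. Image and fractionate them, and calculate nuclear/(nuclear + cytoplasmic) parkin signal. The test depends on clear nuclear depletion, although some signal will remain.

3. Titrate WT expression to match the fusion, which may be much scarcer and could therefore seem inactive. Because tags can also alter ligase activity, look for a second target that the fusion still lowers.

4. Calculate the retained effect from normalized marker bands: R = (EV − NES)/(EV − WT). A value near zero means that parkin must be nuclear, favoring repression. An intermediate value suggests both mechanisms or incomplete export. A value near or above one means that a cytoplasmic mechanism suffices. Export may intensify degradation, so never report R as the fraction degraded.

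5. Measure marker mRNA in all three lines. You have separated the activities if WT lowers the transcript and the fusion does not. If the fusion nevertheless lowers the protein, dual control is likely.

6. Confirm the assignment, since location is indirect evidence. For repression, test promoter occupancy and a reporter lacking the binding site. For degradation, follow co-immunoprecipitation with ubiquitination or half-life measurements.

This procedure cannot distinguish repression from degradation inside the nucleus, because export removes both. Its supporting evidence is narrow, so treat steps 2, 3 and 5 as its validation in mouse cells.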